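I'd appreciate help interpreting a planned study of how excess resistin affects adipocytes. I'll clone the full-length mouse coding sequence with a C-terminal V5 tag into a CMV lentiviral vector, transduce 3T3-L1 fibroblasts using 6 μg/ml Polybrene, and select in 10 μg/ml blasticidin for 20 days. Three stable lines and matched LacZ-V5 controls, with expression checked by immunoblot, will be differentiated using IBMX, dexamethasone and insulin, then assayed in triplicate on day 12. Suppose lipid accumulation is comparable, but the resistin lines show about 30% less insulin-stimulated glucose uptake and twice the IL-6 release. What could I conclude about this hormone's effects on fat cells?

Comparable lipid accumulation argues against poor differentiation as the reason for lower glucose uptake. The LacZ-V5 controls share the transduction, tag and selection, and agreement across three independent lines makes an integration-site accident unlikely.

Because resistin is a secreted hormone, it is reasonable to ask whether the tagged protein gets out. For it to be trapped, or to hold back native resistin, the tag would have to disrupt folding or assembly substantially. Your full-length construct retains the N-terminal signal peptide, V5 adds only a short peptide at the other end, and small C-terminal tags are generally compatible with resistin secretion. Differentiated 3T3-L1 cells also secrete resistin naturally, so they are equipped to process it. A loss of extracellular resistin would, if anything, be expected to improve insulin responsiveness, the opposite of your result. Retention is therefore an unlikely explanation, and running conditioned medium on your planned immunoblot would simply document secretion.

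Treat the three lines as your biological replicates, averaging the triplicate wells within each, and express insulin-stimulated uptake alongside basal uptake. If the differences are consistent, you can conclude that sustained excess mouse resistin reduces insulin-stimulated glucose uptake by about 30% and doubles IL-6 release in 3T3-L1 adipocytes without appreciably changing lipid storage. That supports a role for resistin in making these fat cells less responsive to insulin and more inflammatory.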